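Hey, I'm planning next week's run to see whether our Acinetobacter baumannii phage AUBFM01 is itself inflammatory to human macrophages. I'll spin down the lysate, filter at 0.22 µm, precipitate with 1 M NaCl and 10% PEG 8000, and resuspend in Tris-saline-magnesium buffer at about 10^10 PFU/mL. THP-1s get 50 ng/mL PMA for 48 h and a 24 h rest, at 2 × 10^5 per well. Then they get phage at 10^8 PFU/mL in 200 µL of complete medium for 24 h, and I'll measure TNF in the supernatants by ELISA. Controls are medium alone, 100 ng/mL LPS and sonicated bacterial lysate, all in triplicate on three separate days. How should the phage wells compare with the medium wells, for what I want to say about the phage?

The phage wells will probably show much more TNF than medium, but you couldn't attribute that to the phage. Lysing Acinetobacter releases endotoxin, which passes a 0.22 µm filter and comes down with PEG. Your dilution is only a hundredfold, likely leaving roughly nanograms per mL or more, enough to stimulate PMA-treated THP-1s. The LPS and lysate controls only show that the cells respond.

Before the run, purify the phage by caesium chloride banding and dialysis, followed by endotoxin removal, then retitre and measure residual endotoxin. Include a phage-free mock lysate processed identically, an endotoxin-matched control and wells with a TLR4 inhibitor. TNF above those matched controls would be much better evidence.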